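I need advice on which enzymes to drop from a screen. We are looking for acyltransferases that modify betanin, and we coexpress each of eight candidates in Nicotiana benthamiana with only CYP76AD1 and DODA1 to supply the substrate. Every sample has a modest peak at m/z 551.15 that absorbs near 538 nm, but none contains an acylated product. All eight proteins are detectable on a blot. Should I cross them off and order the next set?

Your 551 peak arises when the leaf's own enzymes add glucose to what your two genes produce. In N. benthamiana, expect mainly gomphrenin I, probably through glucosylation of betanidin at position 6. Betanin is the 5-O-glucoside, with the same mass and nearly the same absorbance. Your candidates may therefore have met very little of their intended substrate, so keep all eight.

First identify what they were offered, since the evidence for this host behavior is limited. Run betanin and gomphrenin I standards on C18 with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, and make sure they separate. Compare your peak's retention time, then add each standard to its own portion of extract. Only the matching one should give a taller, unsplit peak.

Next, repeat the screen with a cyclo-DOPA or betanidin 5-O-glucosyltransferase in every mixture. Include uninfiltrated tissue and a three-gene control without any candidate. Once that control shows betanin, look again for acylated products and decide which enzymes to set aside.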